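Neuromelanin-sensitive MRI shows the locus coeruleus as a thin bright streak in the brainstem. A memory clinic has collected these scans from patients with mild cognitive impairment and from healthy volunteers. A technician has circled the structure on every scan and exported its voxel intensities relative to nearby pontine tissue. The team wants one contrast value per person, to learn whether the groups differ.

Most people would average each circle's brightest tenth. But the circle determines the candidates, so measurement = truth + outline error. Hence measured group difference = true difference + (patients' mean error − controls' mean error). That bracket need not vanish: limited evidence suggests that collicular fMRI increases in tinnitus can hinge mainly on outlining.

Now remeasure with a template, keeping the brightest-tenth rule. Subtracting within each person cancels truth, so comparing these remainders between groups tests for unequal outline effects, without showing which outline is right. Vary voxel selection separately, and assert only differences whose sign and approximate size persist across outlines.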